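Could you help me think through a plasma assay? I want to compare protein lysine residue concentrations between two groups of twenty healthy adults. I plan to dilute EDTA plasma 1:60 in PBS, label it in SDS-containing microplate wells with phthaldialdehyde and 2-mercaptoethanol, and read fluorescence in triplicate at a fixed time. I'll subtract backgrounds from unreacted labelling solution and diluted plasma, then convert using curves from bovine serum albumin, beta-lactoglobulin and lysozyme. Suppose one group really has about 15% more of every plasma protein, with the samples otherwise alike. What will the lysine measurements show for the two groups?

The group with more protein should read about 14 to 15% higher in lysine. As a rough estimate, if the lower group comes out near 50 mM after correcting for dilution, the higher group will be near 57 mM.

Phthaldialdehyde and mercaptoethanol react with primary amines to give a fluorescent product. In proteins, these are overwhelmingly lysine side chains, with a small contribution from N-termini, and SDS unfolds the proteins to make them accessible. With 15% more of every protein, the composition is unchanged and there are 15% more reactive groups.

The thing to weigh in unseparated plasma is whether other amines contribute much, since neither of your blanks removes their reaction products. Plasma contains roughly 70 g/L protein, carrying about 50 mM lysine residues, whereas free amino acids total roughly 3 mM. Urea and EDTA are not primary amines and contribute essentially nothing. The extra signal is therefore around 5 to 10% of the total, allowing for differences in brightness, and it is the same in both groups. Going from 50 plus 3 to 57.5 plus 3 gives a rise of about 14%, so the comparison barely changes.

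The 1:60 dilution, followed by further dilution in reagent, leaves little absorbance from bilirubin or other pigments in healthy plasma, and your plasma blank removes native fluorescence. Reading at a fixed time keeps decay of the product consistent. Any difference in fluorescence per lysine between your standards and plasma proteins scales both groups equally, so it affects the absolute concentrations but cancels from their ratio.

Total protein varies by roughly 5 to 7% among healthy adults, giving a standard error of about 2% on the difference with twenty people per group. Individual values will overlap somewhat, but the group means should be clearly separated.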